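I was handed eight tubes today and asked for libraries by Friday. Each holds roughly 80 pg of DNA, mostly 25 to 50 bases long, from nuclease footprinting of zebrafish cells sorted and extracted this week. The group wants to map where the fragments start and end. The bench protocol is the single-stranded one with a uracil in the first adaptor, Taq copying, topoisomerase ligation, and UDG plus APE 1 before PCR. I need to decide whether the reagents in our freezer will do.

These inserts are too short for me to separate cleanly from dimers by size, so I need some other way to control them. My one question about digestion is whether the inserts contain anything for UDG to attack.

With old bone they would, because deaminated cytosine is uracil. Copying first would not guarantee safety, since topoisomerase joins the second adaptor to the original and the copy is completed only after digestion. Such libraries can lose their 3′ C-to-T rise while keeping their 5′ damage and a normal yield. For that material I would order a dSpacer in place of the adaptor's uracil and skip the enzymes.

These cells were sorted and extracted this week, and nuclease footprinting does not convert cytosines. Uracil will be negligible, so that problem does not apply. With only 80 pg, I also want the stronger dimer suppression that digestion gives. I will follow the bench protocol.

1. I will check that our uracil adaptor is 5′-phosphorylated and HPLC-purified, since unphosphorylated contaminants probably end up in dimers.
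2. I will set up the eight samples and a water blank, denature the DNA and ligate the first adaptor.
3. I will copy with Taq, attach the second adaptor with topoisomerase and purify.
4. Each 50 µL PCR mix will get 1 µL of UDG and 1 µL of APE 1, followed by 15 minutes at 37°C.
5. I will fill the nick at 72°C for five minutes, and only then denature and amplify.
6. I will inspect the size traces, including the blank, for dimers and sequence shallowly to check insert lengths and mapping.

I expect no deamination rise at either end, which is right for fresh DNA. Nothing needs ordering, and I can start this afternoon.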